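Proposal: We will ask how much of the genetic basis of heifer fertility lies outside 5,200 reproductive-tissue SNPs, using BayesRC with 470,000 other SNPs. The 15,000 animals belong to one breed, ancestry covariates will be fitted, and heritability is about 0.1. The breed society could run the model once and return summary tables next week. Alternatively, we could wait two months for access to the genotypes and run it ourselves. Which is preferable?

Review: Stratification is the usual complaint, but a single breed with ancestry adjustment reasonably answers it. I am more concerned that the question rests on dividing faint signals between related sets of very different sizes. The larger set has more chances to supply a convincing proxy, so it can gain effects that originate in the smaller. Here, SNPs in linkage disequilibrium with your reproductive set could absorb its signal, especially at this heritability, and you would overstate how much lies beyond it.

An annotation containing every one of 4,000 causal variants can still leave BayesRC fitting hundreds, or as many as 3,000, mostly tiny effects outside. Because the amount is so variable, the society's tables alone couldn't distinguish leakage from real missed signal.

Wait for the genotypes, because you need them to calibrate the result. Simulate fertility records for the same 15,000 animals at heritability 0.1, first confining causal variants to the reproductive set, then placing successively more beyond it. Budget for replicate fits with unchanged classes. Publish each scenario compatible with the observed counts, and discount small outside effects only if these runs show substantial leakage.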